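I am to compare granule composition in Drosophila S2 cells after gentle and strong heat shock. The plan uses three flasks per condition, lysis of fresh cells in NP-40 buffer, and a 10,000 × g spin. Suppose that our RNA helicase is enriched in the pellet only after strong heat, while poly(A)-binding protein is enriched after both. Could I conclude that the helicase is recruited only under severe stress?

I would be inferring absence in the cell from absence in something isolated from it. Isolation tends to shed the least firmly attached parts, while the core comes through looking healthy. The bacterial enzyme formate hydrogenlyase, purified under hydrogen, keeps its hydrogenase activity but loses almost all of one loose subunit, possibly because the gas weakens that contact.

My marker could be the healthy core and my helicase the missing subunit. I would then report selective recruitment when only the firmness of attachment had changed.

Yeast proteins in mild-heat foci can escape native pellets that still hold Pab1, probably through lability, and there is limited evidence that crosslinking recovers them. For fly cells I can only suspect this. I'll divide every flask when stress ends, controls included, and fix half before lysis, starting with 1% formaldehyde for an hour on ice and quenching with 0.1 M glycine. I'll also image foci and check that a cytosolic enzyme stays soluble. Gentle-heat foci, with enrichment over unstressed cells only in the fixed set, would suggest a labile association. The native blot alone cannot establish absence.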